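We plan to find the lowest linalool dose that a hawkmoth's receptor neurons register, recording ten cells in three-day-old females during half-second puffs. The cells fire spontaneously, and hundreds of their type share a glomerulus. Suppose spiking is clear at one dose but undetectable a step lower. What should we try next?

You would be sampling a few members of a large group that reports to one place. A shared nudge can vanish in each member's fluctuations yet show in their sum, because independent noise partly cancels. An extra spike per puff could escape your ten cells, and you would set the moth's threshold too high.

A null in single neurons doesn't predict a null at their converging terminals. In one fruit fly receptor class, calcium imaging detects weaker stimuli, probably through pooling. In moths that is only a suspicion, so test it. Load the afferents with a calcium indicator, measure the glomerulus as one region, and average repeated puffs within each animal. A real signal should exceed solvent and grow with dose. Keep recording spike dose-response curves if you later compare treatments, since terminal calcium can change without any change in firing.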